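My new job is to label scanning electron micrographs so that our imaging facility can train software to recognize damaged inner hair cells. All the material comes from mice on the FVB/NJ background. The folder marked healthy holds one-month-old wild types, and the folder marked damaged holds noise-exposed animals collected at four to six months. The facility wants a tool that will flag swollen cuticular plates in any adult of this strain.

I should add unexposed mice at each older age, matched for cochlear location, before labeling anything. Otherwise the software may simply learn age, since normal FVB/NJ plates can expand and form a small knob by around four months without hearing trouble. The new images will also test whether that single-colony observation holds here. Surface shape alone cannot settle borderline labels, so I will request transmission electron microscopy of radial sections from companion ears. Evenly dense plates support a healthy label, and fragmented or displaced plates support damage. Unresolved cells will stay out of training.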